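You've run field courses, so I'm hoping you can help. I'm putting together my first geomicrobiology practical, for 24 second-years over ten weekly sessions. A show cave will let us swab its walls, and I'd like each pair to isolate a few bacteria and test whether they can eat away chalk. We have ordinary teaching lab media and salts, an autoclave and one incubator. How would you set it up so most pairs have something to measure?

I'd have each pair screen eight isolates on two chalk agars and measure the clear halos. Generous glucose encourages acid production in many bacteria, but cave Streptomyces may clear chalk more often on sugar-free minimal agar. With both, 96 isolates across the class should give you positives to share.

For isolation, use R2A or tenth-strength nutrient agar. For testing, use 10 g glucose, 1 g yeast extract, 5 g precipitated calcium carbonate and 15 g agar per litre. For the sugar-free plates, use 0.5 g L-asparagine, 0.5 g K₂HPO₄, 0.2 g MgSO₄·7H₂O, 0.01 g FeSO₄·7H₂O, 2 g calcium carbonate and 10 g agar per litre. Avoid blackboard chalk, which is often gypsum. Autoclave, cool to 50°C and keep swirling while pouring thin plates, since settled chalk hides halos. Run the incubator at 22 to 25°C with plates loosely bagged, and budget about 27 plates per pair.

In week one, sample with moist swabs, shake each in 1 ml saline, and plate 100 µl neat and at tenfold and hundredfold dilutions. Pick colonies in week two, restreak in week three, and Gram stain and spot onto both chalk agars, four per plate, in week four. Measure colony and halo diameters in weeks five and six, following the sugar-free plates until week nine as clearing can take a month. In week seven, each pair tests its best isolate on 0, 1 and 10 g/l glucose in triplicate, using the base it cleared best. Read those in weeks eight and nine, then pool the data in week ten and discuss whether a cave wall supplies that much food.

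Your best insurance is a pilot of both media six to eight weeks before term. Keep two or three halo formers as positive controls and as spares for unlucky pairs. Try your teaching E. coli K-12 too, since it makes acid from glucose. If halos are faint on the glucose agar, cut the chalk to 2 to 3 g/l. Parallel plates with bromocresol purple and no chalk will give even weak acid producers a measurable yellow zone, though that doesn't show they dissolve chalk.

Swab damp walls away from lamps and handrails, and discard mouldy plates unopened. As these are unknown organisms, get the subculturing covered by your risk assessment, have students measure through closed plates, and autoclave everything afterwards.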